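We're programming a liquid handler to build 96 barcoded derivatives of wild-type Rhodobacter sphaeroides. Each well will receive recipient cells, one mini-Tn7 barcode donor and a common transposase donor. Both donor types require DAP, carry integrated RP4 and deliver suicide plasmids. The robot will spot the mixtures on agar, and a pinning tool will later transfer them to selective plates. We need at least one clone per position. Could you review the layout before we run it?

Change the strains first. This three-way mating can give no colonies even at full scale, and pinning samples fewer cells. Dispense a DAP-requiring pEVS104 helper into every well, since it aids recovery even with RP4 donors. Also use a recipient constitutively expressing tnsABCD from pBBR1, grown under plasmid selection, because supplying transposase beforehand increases yields substantially. Mate with DAP and select without it. Cure the clones by unselected growth and patching for marker loss. Evidence is slim, so pilot one row, and plate whole spots if pins recover too few.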